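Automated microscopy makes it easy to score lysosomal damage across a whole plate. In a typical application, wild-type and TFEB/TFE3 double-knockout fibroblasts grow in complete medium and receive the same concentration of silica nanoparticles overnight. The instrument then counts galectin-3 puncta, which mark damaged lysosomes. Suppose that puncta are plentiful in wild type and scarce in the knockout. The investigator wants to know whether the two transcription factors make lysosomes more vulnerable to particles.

The particles must be internalized before they can damage a lysosome, and the deleted factors may affect that step. Even fed knockouts can take up less from the medium, so their lysosomes may simply contain less silica. Findings vary between laboratories, and you should test your own lines.

Begin by exposing both lines to labeled particles at several concentrations and times, with matched vehicle and extra high doses for the knockout. Include early samples, before retention differences build up. Wash, quantify the label per milligram of protein, and subtract the vehicle value to obtain the load. Confirm that the label lies inside lysosomes. A brief pulse of dextran bearing a pH-insensitive dye provides a supporting check.

Next, select concentrations that give both lines equal loads at several levels. Hold duration constant, check vehicle toxicity, and keep an equal-dose comparison. Remeasure load when scoring damage, and fit puncta = genotype + load + genotype × load over the shared range. One curve points to delivery, whereas separate curves support a role after uptake. Without overlapping loads, the question remains open.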